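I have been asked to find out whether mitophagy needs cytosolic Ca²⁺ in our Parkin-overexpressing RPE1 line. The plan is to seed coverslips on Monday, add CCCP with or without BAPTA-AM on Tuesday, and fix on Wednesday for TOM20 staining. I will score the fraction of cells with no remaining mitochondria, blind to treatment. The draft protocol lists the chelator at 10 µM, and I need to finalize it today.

That concentration has to change. In this line, 10 µM BAPTA-AM markedly lowers general autophagic flux, even without CCCP. Clearance depends on autophagy, so leftover TOM20 could not tell me that mitophagy in particular needs Ca²⁺.

I will use 5 µM, where clearance is inhibited less strongly and flux shows no detectable change. Cells get CCCP plus chelator for 3 h, then fresh medium for 21 h. I cannot count on the short exposure to protect flux.

Is halving the dose sure to give me a clean answer? No. It avoids the marked flux loss, but a small loss could go unseen. Whether the remaining inhibition comes from chelation is also unsettled. An off-target action, perhaps on microtubule transport, could account for both doses.

I therefore need evidence that involves no BAPTA. Silencing the mitochondrial Ca²⁺ uniporter reduces clearance by microscopy in these cells. It needs its own flux control, which means LC3 blots with and without 200 nM bafilomycin A1.

I am writing 5 µM into the protocol and ordering the siRNA.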